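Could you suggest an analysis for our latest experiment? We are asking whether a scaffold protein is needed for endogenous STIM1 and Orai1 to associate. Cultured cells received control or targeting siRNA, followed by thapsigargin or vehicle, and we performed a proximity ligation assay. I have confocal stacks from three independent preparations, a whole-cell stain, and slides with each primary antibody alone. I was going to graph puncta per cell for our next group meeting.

Hold off on that graph until your controls have told you what to plot. Emptying the stores can make puncta bigger, more numerous, or both. If yours mainly enlarge, counting could hide the response and any effect of the scaffold. Experience differs between laboratories for reasons that remain untested, so check this locally. The image settings below are reasonable starting points and have not been formally validated.

1. Confirm that compared slides were processed together and amplified for the same time, since amplification affects size. Images should be unsaturated, with the smallest punctum several pixels wide.
2. Handle every stack alike. If you project, be aware that puncta at separate depths may overlap.
3. Draw cell boundaries from your whole-cell stain, then subtract background from the ligation channel.
4. Use the single-antibody slides to set one threshold per preparation that still retains puncta in vehicle cells. Automatic thresholds for individual images would distort area.
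5. Apply Analyze Particles in Fiji to each cell, excluding specks of noise by size. Preserve large puncta by omitting watershed, circularity limits and a restrictive maximum.
6. Save number, total area and integrated intensity. Calculate mean punctum area in µm² as total area divided by number, leaving it blank for empty cells.
7. Now make the decision that matters most. Using only control-siRNA cells, see whether count, area or intensity distinguishes thapsigargin from vehicle most reproducibly. Record that as your primary outcome before looking at the knockdown. Counting is fine if it captures the response.
8. Calculate the thapsigargin response for each siRNA, and compare those responses across the independent preparations.

Before presenting, repeat the analysis at slightly higher and lower thresholds, and see that area and intensity tell the same story. Test any apparent defect against store-operated calcium entry too. Show all three measures, and describe area as relative proximity without converting it into numbers of complexes.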